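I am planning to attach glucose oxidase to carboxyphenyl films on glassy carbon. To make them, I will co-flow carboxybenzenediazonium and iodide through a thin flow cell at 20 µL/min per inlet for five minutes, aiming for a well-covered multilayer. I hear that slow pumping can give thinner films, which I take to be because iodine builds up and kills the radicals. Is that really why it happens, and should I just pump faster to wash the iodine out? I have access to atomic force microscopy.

Compare 4, 20 and 80 µL/min per inlet, in duplicate five-minute runs, before changing your recipe.

The effect you heard about is real for nitrobenzenediazonium and iodide on graphite. Over several minutes, slow flow gives roughly 1 nm, whereas intermediate flow gives roughly 2 nm mid-channel. Very fast flow also gives just 1 nm, so pumping harder is no guarantee. Given an hour, slow flow almost makes up the deficit.

The reason is less certain than the effect. Loss of radicals to accumulated iodine is the leading idea, but the film could instead be packing flatter and more densely at slow flow. In that case, a lower height need not mean less material. Your salt, surface and cell may also respond differently.

For each sample, measure the step down to bare carbon by atomic force microscopy at the same channel position, and record hole coverage. If one flow beats the others by more than the duplicates differ, use it and try longer runs to build thickness. If not, take the best-covered film forward to enzyme coupling, letting reagent use break any tie.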